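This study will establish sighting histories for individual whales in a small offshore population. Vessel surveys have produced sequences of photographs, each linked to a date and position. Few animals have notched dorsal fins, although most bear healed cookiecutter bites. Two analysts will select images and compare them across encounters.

We will retain every frame with readable features, regardless of angle, distance, or fin presence. Sunken scars can be clearer obliquely, so conventional broadside screening could lose matches. Body images will be graded by summing focus (1, 4, or 9) and contrast (1, 3, or 9), each running from best to worst, with 12 or more counting as poor. Angle and fin visibility will be scored separately and will never exclude a scar image. Because the oblique advantage rests on qualitative observation, we will check it by matching a subset with and without angled views.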